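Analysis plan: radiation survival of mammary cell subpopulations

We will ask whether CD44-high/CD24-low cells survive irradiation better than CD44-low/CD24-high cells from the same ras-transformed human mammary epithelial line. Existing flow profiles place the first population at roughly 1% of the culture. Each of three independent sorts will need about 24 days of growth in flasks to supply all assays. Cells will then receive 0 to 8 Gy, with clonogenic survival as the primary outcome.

The natural first choice would be serum-free mammosphere medium, in the hope of preserving stemness. However, it enriches stem-like cells in suspension largely through the death of other cells. On adherent plastic, it can let stem-like cells produce epithelial CD44-low/CD24-high progeny within two weeks, while sorted non-stem cells die. We will therefore use a complete serum-containing medium, in which both phenotypes can persist for about a month.

1. We will first grow both fractions in each candidate medium for 14 days and compare viability, markers and morphology. Support for our choice is narrow and other laboratories' findings are mixed, so we will proceed only if it holds in our line.
2. We will sort each fraction to above 99.5% purity.
3. Both will grow attached in DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Puromycin at 1 µg/mL will be included only if the line is resistant.
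4. Seeding densities and split intervals will follow each fraction's measured growth.
5. We will measure CD44 and CD24 weekly and on irradiation day, using parental cells to place gates. Stem-like cultures must remain mesenchymal, vimentin-positive and cytokeratin-14-negative. Epithelial islands or increasing CD24 will prompt a medium check before any new sort.
6. Separate aliquots will be seeded at 5,000 cells per well in ultralow-attachment 96-well plates, grown for seven days, dissociated and reseeded. Stem-like cells should form spheres again, whereas non-stem cells should yield only tiny aggregates.
7. We will normalise survival to each fraction's unirradiated plating efficiency and compare the curves within each sort. Marker proportions from irradiation day will accompany every curve, since purity at sorting cannot establish what was irradiated 24 days later.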